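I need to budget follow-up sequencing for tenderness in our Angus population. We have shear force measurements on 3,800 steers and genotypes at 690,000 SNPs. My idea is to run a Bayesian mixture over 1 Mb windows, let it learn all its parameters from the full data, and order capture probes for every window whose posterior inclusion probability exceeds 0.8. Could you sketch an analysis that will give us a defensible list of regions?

Your list depends on P, the proportion of windows with effects, because it sets every window's prior odds of inclusion. Obtain P from a thinned panel and hold it fixed for the mapping run.

With so many more SNPs than steers, a common-variance model can drive P towards one, probably by fitting noise. Empty regions would then pass your cutoff, however well the chains agreed. Separate window variances instead leave P near whatever you started with, since a tiny variance can substitute for exclusion. Your sequencing bill would then reflect a guess.

Here is the order I would work in.

1. Choose about 50,000 evenly spaced SNPs across your W windows. In included windows, use a SNP inclusion probability of min(1, k/m), where m counts the window's SNPs and k = 10.
2. Fit one effect variance with prior mean Va/(H × P₀ × W × k), using additive genetic variance Va, mean heterozygosity H and starting proportion P₀.
3. Launch chains from 0.04 and 0.4, updating P each iteration from Beta(1 + w, 1 + W − w), where w counts included windows.
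4. Check that the estimates forget their starts and stay well below one, as even this panel can inflate P. Try recovering known values from traits simulated on your genotypes. Failing that, use fewer SNPs or map under a range of assumed values.
5. Map with all 690,000 SNPs in the same windows, fixing P at the pilot's posterior mean. Switch to k = 2 and recompute the variance prior. You may now allow separate window variances.
6. Map again at the pilot's credible limits, and give first priority to regions that pass in all three runs. If you halve the window width for probe design, roughly halve P.

Treat the list as provisional. Only limited simulations of the separate stages support this procedure, and they do not cover rare variants or major genes, which tenderness may involve.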